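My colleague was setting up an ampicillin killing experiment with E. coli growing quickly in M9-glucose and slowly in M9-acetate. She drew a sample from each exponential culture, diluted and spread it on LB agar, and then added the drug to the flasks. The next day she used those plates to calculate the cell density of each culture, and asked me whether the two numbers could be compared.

They can. Rich agar becomes misleading when cells have been damaged by a β-lactam, since survivors from fast cultures may then die on the plate although they would recover in their own liquid medium. Her samples left the flasks before the ampicillin went in, so they carried no such damage. Healthy E. coli from either medium should form colonies well on LB.

She should proceed as usual, choosing plates with about 30 to 300 colonies, dividing by the volume spread and multiplying by the dilution factor. Those values are sound starting densities.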